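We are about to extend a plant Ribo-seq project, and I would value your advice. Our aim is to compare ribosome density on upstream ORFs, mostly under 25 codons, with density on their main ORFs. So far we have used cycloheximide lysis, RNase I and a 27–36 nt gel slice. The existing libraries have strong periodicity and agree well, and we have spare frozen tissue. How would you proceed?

Use the spare tissue to make libraries from a wider slice. Yours captures ribosomes with filled A-sites but misses the roughly 21–25 nt footprints assigned to vacant ones. These survive cycloheximide lysis and are usually a minority, though they can approach half. They can be enriched near starts and, on one lab's evidence, at stops and in 5′ leaders. A tiny uORF contains little else, so your ratios are probably underestimates, possibly slight ones. Good periodicity and reproducibility cannot expose this.

1. Titrate RNase I so that sucrose gradients show both monosomes and disomes. Cut 20–38 nt from the monosomes, which is the essential change, and 50–75 nt from the disomes.
2. For every read length, map both ends around stop codons. Define short and long classes that have matching 5′ ends and differ by about 8–12 nt at the 3′ end.
3. Make sure the short reads are periodic. Scale each class to its own total and look for short-read enrichment at starts, over the first 25 or so codons, and at stops. A small short-read peak does not mean failure.
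4. Work out reads per codon in each region for short, long and pooled footprints. Leaving disomes aside, corrected ratio = long-only ratio × (long fraction on the main ORF ÷ long fraction on the uORF).
5. Treat disomes separately, as they accumulate at many conserved uORF stops. Collided pairs have 5′ ends about 30 nt upstream of the monosome 5′ end, while gaps of one or two codons give 33 or 36 nt.

Report the old ratios with their size window and a note that they probably run low. Do not borrow a correction factor. Other groups' findings are mixed, the uORF bias lacks a direct test, and uORFs that stall ribosomes with filled A-sites may behave differently. Step 4 will tell you what holds in your material.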